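A soil scientist naturally assumes that washing a mineral fraction just removes the salt used to separate it. But carbon leaves too, probably as particles disperse and organic matter dissolves, and some soils lose more than others.

A water chemist assumes that natural pH is safest for catching metal-bearing organic molecules on a cartridge. Yet most are then charged, and flow straight through with their metals. Both scientists end up describing whatever their procedure happened to spare.

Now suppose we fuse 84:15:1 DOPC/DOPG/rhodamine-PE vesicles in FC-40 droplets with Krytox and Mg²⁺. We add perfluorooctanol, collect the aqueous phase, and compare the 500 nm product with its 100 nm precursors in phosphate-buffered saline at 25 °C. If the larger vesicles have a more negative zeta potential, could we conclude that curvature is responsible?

Think of our product as the washed soil or the cartridge extract. Only the large vesicles have been through that selection. You couldn't deduce its direction, since the dye is anionic too, but DOPC and dye are retained about a third as well as DOPG. They probably enter the oil. DOPG climbs to around 35%, and we'd be mistaking changed composition for curvature.

To test size, match the finished compositions. Measure relative retentions in a pilot by LC-MS with internal standards, divide the target fractions by them, and rescale. About 5.5% DOPG, 93.4% DOPC and 1.1% dye should come close, though that remains a prediction. Confirm it by LC-MS again, because leftover Krytox or Mg²⁺ could also shift zeta potential.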